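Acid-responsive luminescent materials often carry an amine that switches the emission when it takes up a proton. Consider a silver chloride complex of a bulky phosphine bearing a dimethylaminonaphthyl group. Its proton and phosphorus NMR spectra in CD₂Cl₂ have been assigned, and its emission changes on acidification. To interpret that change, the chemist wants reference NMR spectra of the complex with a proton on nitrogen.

Silver splits a phosphorus signal only while the two stay bonded, so Ag–P coupling is the test of an intact complex. Keeping that bond depends chiefly on the acid's anion. Triflic acid, the usual choice, can precipitate AgCl and leave a phosphonium salt even in the cold. Use HCl, whose chloride apparently binds silver to give a soluble ammonium dichloroargentate zwitterion.

Record about 10 mg of complex in CD₂Cl₂ at −70 °C. In a dry ice bath, add one equivalent of 4 M HCl in dioxane (0.25 µL per µmol), and return the tube cold. Look for an N–H near 10 ppm, confirming it by ¹H–¹⁵N HSQC. If the phosphorus signal is shapeless, warm to −60 °C and then −50 °C to reveal a broad doublet. Further warming risks decomposition. Keep proton decoupling on, because it collapses the deceptively similar phosphonium doublet.

The evidence covers one ligand, and the zwitterion assignment relies on calculation, so establish your own temperature window. These spectra will not represent the simple protonated AgCl cation.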